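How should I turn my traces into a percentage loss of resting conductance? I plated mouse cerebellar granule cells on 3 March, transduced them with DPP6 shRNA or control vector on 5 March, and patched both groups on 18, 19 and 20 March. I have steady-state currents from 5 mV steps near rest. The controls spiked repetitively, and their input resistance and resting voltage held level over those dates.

Divide each cell's current change by the 5 mV step to get G, with pA/mV giving nS. Then use the group means to calculate 100 × (1 − G_knockdown/G_control). That percentage can understate the mature effect when it comes from cultures only 8–10 days old, because the neurons are still developing and simultaneous controls cannot reveal a difference that emerges later. Your dates put the cells at days 15–17, and your controls had levelled off, so that concern does not apply. Report the percentage as calculated, with the culture age.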